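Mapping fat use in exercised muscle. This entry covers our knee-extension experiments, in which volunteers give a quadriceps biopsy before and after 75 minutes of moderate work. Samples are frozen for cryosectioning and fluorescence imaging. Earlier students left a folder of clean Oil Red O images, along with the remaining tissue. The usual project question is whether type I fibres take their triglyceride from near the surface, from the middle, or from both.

1. Base regional conclusions on BODIPY 493/503 or electron microscopy. Oil Red O overweights the edge and can conceal central losses, however tidy the images look.
2. Put paired sections on one slide so that they receive identical treatment. Fix, label fibre type and laminin, then apply BODIPY for 20 minutes in darkness.
3. Image within a day, because droplet counts decline. Excite at 488 nm and note the emission window.
4. Measure at least 13 fibres per type per biopsy, subsampling a larger pilot to confirm stable means.
5. Try both 2 and 5 µm outer bands, since the wider one includes deeper lipid.
6. With uniform thresholds, calculate 100 × stained area / region area, plus droplet density and size. Test the region-by-time interaction, since separate tests cannot establish a preference.
7. Require changes to exceed serial-section variation (100 × SD / mean), which represents measurement noise.
8. Describe unconfirmed archive results as staining changes that may miss central depletion. Support for BODIPY is itself limited, so verify pivotal findings by electron microscopy.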